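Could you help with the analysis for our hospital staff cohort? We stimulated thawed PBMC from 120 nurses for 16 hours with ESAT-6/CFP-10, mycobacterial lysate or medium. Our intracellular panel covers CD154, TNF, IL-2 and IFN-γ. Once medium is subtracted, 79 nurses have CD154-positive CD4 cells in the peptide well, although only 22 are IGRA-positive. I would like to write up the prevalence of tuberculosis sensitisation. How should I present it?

Hold off on reporting 79. Overnight CD154 staining can carry substantial background, whose noise survives subtraction along with any non-specific activation. That could explain much of your excess over IGRA.

1. Look at the raw medium values for all four markers.
2. Rebuild your endpoint as CD4 cells positive for TNF, IL-2 or IFN-γ, which follow IGRA conversion more closely.
3. Test peptide against medium for each nurse, using positive and total counts in the Bayesian model MIMOSA. One-sided Fisher's exact tests with Benjamini–Hochberg correction will also serve.
4. Count nurses who reach both threefold background and a false discovery rate no higher than 0.01, acknowledging that weak responses will be missed.

Experience with CD154 differs among labs and the evidence is slim, so plot both endpoints by IGRA status to see which separates your groups. Lysate cannot settle disagreements, because it also detects responses to BCG and environmental mycobacteria. Heavily exposed nurses might have real IFN-γ-independent responses, so present CD154-only cells separately, with their specificity unconfirmed.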